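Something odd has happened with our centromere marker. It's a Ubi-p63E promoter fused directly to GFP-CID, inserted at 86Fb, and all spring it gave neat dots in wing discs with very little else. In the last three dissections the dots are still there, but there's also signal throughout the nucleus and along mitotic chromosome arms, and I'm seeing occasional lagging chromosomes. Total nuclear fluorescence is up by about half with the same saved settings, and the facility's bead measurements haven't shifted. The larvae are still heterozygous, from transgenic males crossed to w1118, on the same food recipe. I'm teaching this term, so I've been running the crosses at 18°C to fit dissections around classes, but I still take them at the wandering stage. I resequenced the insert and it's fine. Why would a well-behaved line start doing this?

My best bet is that the move to 18°C has raised your GFP-CID level. Excess CID incorporates along chromosome arms and can cause missegregation, so the brighter nuclei, arm signal and laggards all fit. The possibilities, in order, are:

1. Temperature has raised the dose. Proteins expressed directly from Ubi-p63E can be more abundant at 18°C than at 25°C, the opposite of what you'd expect from GAL4/UAS. That may not hold for every protein, so check it for GFP-CID as below. The cells could be making more, or slower turnover and longer cell cycles could let more accumulate. Returning to your spring temperature should fix either.
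2. The cold has made mitosis less tolerant of tagged CID. This could contribute to the laggards, though it wouldn't explain the extra fluorescence alone. The fix is the same.
3. One of the stocks has picked up a modifier of CID expression or turnover, which sequencing the insert would miss. Suspect this if warming doesn't help, and go back to a backup stock or outcross to fresh w1118.

To tell them apart, let the same parents lay in successive vials and rear these at 18°C and 25°C at similar density, with plain w1118 alongside. Start the cold vials five or six days earlier so you can image wandering larvae together. Measure centromeric and diffuse signal separately, and score anaphases blind with a DNA stain. Neat dots at 25°C would show that the line is fine, while laggards in cold w1118 would point to an effect independent of the transgene.

If you want the mechanism, run GFP RT-qPCR on discs with two or three reference genes, plus an anti-GFP western normalized to total protein. More RNA suggests increased transcription or message stability, whereas more protein alone suggests translation or turnover.

For this term, I'd keep the larvae at 25°C and time egg lays about five days before your free slots. If you need 18°C, try a GFP-CID line under its own regulatory sequences. Keep the last three dissections separate from your spring data, since the marker may have been perturbing segregation.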